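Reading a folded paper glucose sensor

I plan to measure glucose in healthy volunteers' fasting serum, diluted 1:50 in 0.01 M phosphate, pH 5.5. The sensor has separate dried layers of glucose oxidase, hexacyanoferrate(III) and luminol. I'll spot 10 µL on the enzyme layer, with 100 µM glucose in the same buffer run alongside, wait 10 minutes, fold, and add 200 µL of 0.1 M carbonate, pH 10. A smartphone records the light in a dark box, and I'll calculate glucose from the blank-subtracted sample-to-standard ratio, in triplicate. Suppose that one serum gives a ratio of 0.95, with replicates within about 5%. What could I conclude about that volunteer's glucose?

With light proportional to glucose, the diluted serum contains 0.95 × 100 = 95 µM, and multiplying by 50 gives 4.75 mM. Serum antioxidants could consume peroxide or dim the luminol, but dilution leaves only roughly 6 µM urate and 1 µM ascorbate against up to 95 µM peroxide. Protein is diluted equally, and unhaemolysed serum contributes little catalase. The likely effect is a slight underestimate, whereas about 15% of the signal would have to be lost to conceal a raised fasting value. The volunteer's glucose is therefore about 4.8 mM (86 mg/dL), with replicate scatter of roughly 0.2 mM, which is within the normal fasting range.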